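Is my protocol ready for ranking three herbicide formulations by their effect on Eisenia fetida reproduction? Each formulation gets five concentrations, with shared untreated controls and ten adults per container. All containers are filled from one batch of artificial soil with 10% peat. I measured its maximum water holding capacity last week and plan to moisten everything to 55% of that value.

Best answer: Yes, go ahead at 55%. A shared percentage becomes misleading when natural soils enter the comparison, especially fine ones, which hold water so tightly that they can be far too dry at 60%. Those need matching by suction, near pF 1.6, often at 65–80% of capacity.

Your containers all hold the same artificial soil, so equal water content and packing already give equal suction, and the usual 40–60% applies. Count the dosing solution as part of the water, replace evaporation by weight, and stay within 10% of your target content.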